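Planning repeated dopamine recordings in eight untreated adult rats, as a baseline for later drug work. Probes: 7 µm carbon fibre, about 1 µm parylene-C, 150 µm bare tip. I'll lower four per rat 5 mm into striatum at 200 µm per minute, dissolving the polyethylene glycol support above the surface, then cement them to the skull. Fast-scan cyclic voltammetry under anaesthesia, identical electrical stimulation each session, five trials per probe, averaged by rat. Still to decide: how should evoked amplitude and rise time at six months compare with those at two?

Expect broadly similar evoked amplitude and rise time at two and six months on working probes, allowing for session-to-session scatter.

Could scarring slow dopamine's arrival? That would need a substantial sheath still thickening after month two. These probes are only about 9 µm across, roughly a cell body's width, and go in slowly with the support dissolved outside the brain. Fibres this fine provoke little lasting gliosis, even when fixed to the skull, and the insertion response should settle within weeks, before the first time point. A growing diffusion barrier is therefore unlikely.

Compare the time points within each rat (n = 8), and use that variation to size the drug study.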